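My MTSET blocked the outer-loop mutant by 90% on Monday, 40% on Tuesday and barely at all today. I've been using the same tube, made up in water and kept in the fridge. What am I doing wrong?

Your MTSET has almost certainly hydrolyzed. Its half-life is roughly ten minutes in neutral buffer at room temperature, and although cold water slows the breakdown, you can't rely on it for days. Discard that tube and make it fresh.

1. Store the powder desiccated at -20 °C, and let the vial reach room temperature before opening so that moisture doesn't condense inside.
2. Weigh several small portions into dry tubes, so you needn't keep opening the vial.
3. Dissolve one in ice-cold water at 100 mM just before the experiment, keep it on ice, and use it within an hour or two.
4. Wash away medium, serum and any reducing agent, since thiols consume the reagent.
5. Dilute into assay buffer seconds before each addition, keeping the exposure time constant.

To confirm, compare fresh and old solutions on the same batch of cells at Monday's concentration, with an untreated control. Fresh reagent should restore about 90% block.

If it doesn't, suspect damp powder and try an unopened vial. Should that also fail, the cysteine may have oxidized, so try a few minutes in 1 to 5 mM DTT and wash thoroughly before MTSET.

Repeat Tuesday's and today's measurements, since the active concentration was unknown. Monday's result is probably sound if the solution was fresh then.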